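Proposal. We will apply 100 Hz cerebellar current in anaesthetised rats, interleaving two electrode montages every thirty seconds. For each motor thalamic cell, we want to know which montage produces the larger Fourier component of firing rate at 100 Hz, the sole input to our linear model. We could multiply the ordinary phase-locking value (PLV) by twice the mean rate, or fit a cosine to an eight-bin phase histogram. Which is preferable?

Review. Drifting anaesthetic depth would be most readers' concern, but rapid interleaving spreads it across both montages.

Both methods also combine spikes from the whole cycle, and opposing contributions vanish in such sums. At this frequency, thalamic cells often fire at two phases half a cycle apart. That causes a false negative when low PLV is read as absent entrainment, which is why surveys of responsiveness also score doubled phases.

Your question, however, concerns only the 100 Hz component. Two equal, opposite peaks modulate firing at 200 Hz and its multiples, and truly contribute nothing at 100 Hz. They may well occur, but zero would then be the correct input to your model. Take the first method, which gives the required amplitude without the smoothing caused by bins. Use whole cycles, and compare montages within each cell.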